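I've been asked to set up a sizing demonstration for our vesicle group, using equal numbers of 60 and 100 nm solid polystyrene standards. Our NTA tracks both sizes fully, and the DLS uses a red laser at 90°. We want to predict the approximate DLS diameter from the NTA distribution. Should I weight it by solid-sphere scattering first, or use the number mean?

This means reweighting a measured distribution, which can mislead if part of the population is missing or the weight collapses within the size range. With vesicles, the thin-shell weight drops to nothing near 350 nm. That is probably why conversion makes them look too uniform, and it does little for their means.

These beads, however, are all tracked, and they are small solid spheres with textbook scattering. Intensity climbs steadily from 60 to 100 nm, nearly as the sixth power of diameter, with no minimum anywhere close. Each large bead scatters about twenty times as much as a small one, so DLS should read in the upper 90s, whereas the number mean is 80 nm. I'll apply the solid-sphere weights in the ordinary way and predict from the converted distribution.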